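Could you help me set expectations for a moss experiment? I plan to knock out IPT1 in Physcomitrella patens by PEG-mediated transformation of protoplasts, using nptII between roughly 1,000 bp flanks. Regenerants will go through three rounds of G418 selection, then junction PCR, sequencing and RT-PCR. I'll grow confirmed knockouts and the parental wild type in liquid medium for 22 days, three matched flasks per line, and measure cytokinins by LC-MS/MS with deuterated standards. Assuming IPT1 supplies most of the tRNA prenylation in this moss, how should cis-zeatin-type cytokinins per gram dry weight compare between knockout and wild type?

I start from where cis-zeatin comes from. A tRNA isopentenyltransferase prenylates the adenosine beside certain anticodons, the side chain is hydroxylated, and tRNA breakdown releases cis-zeatin-type compounds. If IPT1 does most of that prenylation, deleting it removes most of the precursor, and any inherited modified tRNA will have been diluted away during regeneration and selection.

I do wonder about ploidy, since PEG can fuse protoplasts and some regenerants come out polyploid. Could that mimic or hide the effect? Extra chromosome sets might alter cell size and growth, but cytokinin and biomass should scale broadly together, so I would expect only a modest shift per gram dry weight. To hide the loss, it would have to raise the residual supply severalfold. A fusion product retaining an intact IPT1 copy would still make the transcript and fail the RT-PCR check. Flow cytometry is an easy way to exclude polyploids, but this concern doesn't move my prediction.

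I expect much less cis-zeatin-type cytokinin per gram in the knockouts, including the riboside and O-glucosides. As a rough estimate, the drop should be severalfold to more than tenfold, with the remaining IPT enzymes supplying a small residue and some minor forms possibly falling below quantification.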